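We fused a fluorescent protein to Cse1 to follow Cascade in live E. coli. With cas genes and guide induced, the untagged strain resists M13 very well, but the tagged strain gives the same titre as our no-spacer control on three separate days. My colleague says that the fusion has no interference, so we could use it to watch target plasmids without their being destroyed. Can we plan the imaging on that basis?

Not yet, because the fusion could still eliminate plasmids. Plaques arise over many infection cycles, which seem to hide partial defence even when the parent protects spectacularly. Plasmid establishment is decided in one cell and can expose what remains.

Make at least three independent competent batches of tagged, untagged and no-spacer cells, inducing beforehand so that Cascade is ready. Separately electroporate about 10 ng each of empty vector, a protospacer plasmid with a functional PAM, and its known seed escape derivative. Use a compatible backbone and select for it.

For each batch, divide empty-vector colonies per microgram by the target value, take log10, and subtract the no-spacer score. Expect about 2 for untagged cells, and require escape to match empty everywhere.

Even a small, reproducible, target-specific loss means that the fusion works. Treat activity as undetectable only if the confidence interval covers zero and stays below about 0.5, a rule of thumb. Repeat unclear results. Evidence for this assay's advantage is sparse, so check that it detects a known weak PAM.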